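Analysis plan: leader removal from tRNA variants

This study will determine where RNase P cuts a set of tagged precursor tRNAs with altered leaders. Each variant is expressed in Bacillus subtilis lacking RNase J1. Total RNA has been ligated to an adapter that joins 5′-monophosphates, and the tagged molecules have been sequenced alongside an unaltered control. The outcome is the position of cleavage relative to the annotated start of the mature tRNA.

Cleavage positions will be taken directly from adapter junctions. In this strain, a 2-nt downstream displacement arises when a cut leaves a 5′-hydroxyl that is then trimmed to a monophosphate, as at glmS and EndoA sites. RNase P produces a ligatable 5′-monophosphate itself, so no offset will be applied.

After adapter removal, reads will be aligned to their own variant's precursor. Reads with clipped 5′ ends, or that cannot be distinguished from native tRNA, will be excluded. The first aligned nucleotide will be counted, and a peak at position n will be assigned to the bond between n − 1 and n.

The unaltered control is expected to peak at the annotated mature start. For each variant, we will report the dominant junction and the share of nearby read starts at each alternative position, keeping replicates separate. A reproducible change from the control will be treated as candidate miscleavage and checked by digesting that precursor with purified RNase P.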